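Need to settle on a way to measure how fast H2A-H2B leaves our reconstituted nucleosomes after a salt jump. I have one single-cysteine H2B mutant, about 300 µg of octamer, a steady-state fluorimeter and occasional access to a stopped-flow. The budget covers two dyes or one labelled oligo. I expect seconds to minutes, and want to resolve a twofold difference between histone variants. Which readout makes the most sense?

I'd use FRET between H2B and the DNA if you can borrow one maleimide, but within your budget, buy donor and acceptor maleimides and put both on the H2B cysteine. Each nucleosome has two copies, so mixed labelling gives FRET that disappears when either dimer leaves. It's also less sensitive to DNA unwrapping.

First check on the structure that the two sites are within about 6 nm. Use Alexa 488 and Alexa 594 at roughly 1:2, so most donors have an acceptor partner. Trial the labelling on 50 µg, and check on a gel that H3 stays unlabelled if it retains Cys110.

Start with 20 nM nucleosomes and 0.01% Tween 20 at a fixed temperature, scouting 0.6 to 1.2 M NaCl. Excite at 490 nm and follow 520 and 615 nm. A 500 µL run uses only about 1 µg of octamer. Choose a salt concentration giving a half-time of 30 to 60 seconds so you can mix by hand, and use the stopped-flow once to check for a missed fast phase. Include no-jump, donor-only and 2 M salt controls. Triplicates from two reconstitutions should resolve twofold.

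If the sites are too far apart, use the same dyes for H2B-to-DNA FRET, labelling a thiol-modified primer if funds stretch. Place that label internally to limit the contribution from end fraying.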